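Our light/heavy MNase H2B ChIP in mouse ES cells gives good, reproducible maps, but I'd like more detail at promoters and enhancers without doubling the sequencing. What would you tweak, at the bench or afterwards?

I'd add hybridization capture to your existing libraries. A panel covering 1 to 2 kb around a few thousand promoters and enhancers can give tens of times more coverage there for the same sequencing, provided the libraries hold enough unique molecules.

1. Check complexity first with preseq or Picard. If the libraries are near saturation, make new ones from more IP DNA, with UMIs and minimal PCR.
2. Reanalyze your paired-end data by fragment length, starting with under 140 and 140 to 200 bp. This is free, and helps distinguish partly unwrapped particles from full nucleosomes. Keep light and heavy digests separate, and normalize each size class to its own total. Even light digestion cuts fragile nucleosomes short, so look for short-fragment peaks in promoter dips that fade in the heavy digest. This pattern is less certain in mouse than in flies and yeast, so check it across replicates.
3. Plot fragment midpoints against length, centered on CAGE start sites or oriented motifs such as Oct4/Sox2, since enhancer midpoints blur the phasing.
4. For capture, use densely tiled probes, pool indexed light and heavy libraries together, and include some stable control regions for normalization. Capture disfavors short fragments, so compare against your uncaptured maps.
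5. In new preps, skip the mononucleosome gel cut and use about 1.8x beads before ligation to keep short fragments. Paired 50 bp reads are enough.

If you need genome-wide discovery, H3K4me3 or H3K27ac ChIP from the same digests concentrates reads at active promoters and enhancers, although the signal then reflects modification as well as occupancy.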